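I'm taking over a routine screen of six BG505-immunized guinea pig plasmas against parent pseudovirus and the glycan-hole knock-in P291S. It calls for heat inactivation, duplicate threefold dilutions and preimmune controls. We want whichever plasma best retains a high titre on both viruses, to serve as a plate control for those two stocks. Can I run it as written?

A lone mutant named for one effect makes me pause, since it may have others. The aspartate mutation used to inactivate a yeast lipid pump also wrecks its expression. Here, P291S blocks C3/V4 antibodies as well as hole antibodies, so calling every drop hole-directed would overstate that response.

These plasmas may well contain both kinds. But the error requires attributing a loss to an epitope, and I'm only choosing a plasma that neutralizes these two stocks. One that fails on P291S is unsuitable whatever the reason.

I'll run it as written, fit ID50s for both viruses, and aliquot the plasma with strong, reproducible curves on each.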